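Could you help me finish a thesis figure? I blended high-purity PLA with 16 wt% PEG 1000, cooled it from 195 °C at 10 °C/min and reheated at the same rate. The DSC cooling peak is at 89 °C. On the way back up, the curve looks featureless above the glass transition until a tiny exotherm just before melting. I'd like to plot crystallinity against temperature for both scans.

Decide the crystal form for each scan before calculating anything. In neat PLA your observations would point to α′. With this much PEG, expect α from cooling, plus some α′ that builds too gradually during reheating to make a peak. Its conversion explains your exotherm. Calling everything α′ would put your cooling result about 30% too high in relative terms.

1. Express both scans as specific heat, subtract the blend's liquid baseline and integrate from the melt. Divide by the real PLA fraction, remembering that PEG can exude, to obtain H(T).
2. Calculate Δhα = 45.7 + 0.74T − 0.0011T² and Δhα′ = 20.9 + 0.74T − 0.0011T², in J/g with T in °C.
3. Plot H/Δhα for cooling and call its maximum Xα.
4. For heating, plot Xα + (H − XαΔhα)/Δhα′, switching to H/Δhα beyond the exotherm.
5. Confirm that the scans give equal H just above the glass transition.

Put the assignments and equations in your caption. Diffraction support covers very few conditions, so collect patterns after cooling and during reheating if possible. New α′ appears as low-angle shoulders on the α reflections.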